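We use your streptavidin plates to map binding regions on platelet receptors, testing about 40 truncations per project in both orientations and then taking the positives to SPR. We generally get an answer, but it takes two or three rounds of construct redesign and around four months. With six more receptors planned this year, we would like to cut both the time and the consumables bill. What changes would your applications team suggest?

The biggest saving should come from designing fewer, better constructs, since cuts through domains are a common cause of redesign.

- Choose 10 to 12 constructs from structures or AlphaFold models, cutting in linkers with a few spare residues and keeping disulfides intact. Include single domains, adjacent pairs and the full ectodomain.
- Establish the better orientation with full ectodomains, then reverse only hits and ambiguous results.
- Biotinylate by BirA coexpression and capture from supernatants, dialysing out free biotin first. Confirm capture with a tag antibody, and multimerise the partner for weak interactions.
- Normally, purify only the best two or three for SPR.
- If a homodimeric receptor's single domains are all negative, immobilise each for SPR alongside the full ectodomain before redesigning or forcing dimers. A domain can fail on plates in both orientations yet bind normally by SPR, though how often is unknown.

That reduces about 80 combinations to 15 per receptor. Pilot it on one, then run the other five together, keeping finer truncations for mucin-like or disordered regions.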